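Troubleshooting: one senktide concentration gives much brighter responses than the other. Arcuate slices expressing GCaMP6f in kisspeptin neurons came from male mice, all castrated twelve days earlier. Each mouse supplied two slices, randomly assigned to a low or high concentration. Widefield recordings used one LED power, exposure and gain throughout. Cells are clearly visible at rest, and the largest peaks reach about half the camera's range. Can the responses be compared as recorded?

These traces arise when senktide activates neurokinin-3 receptors, calcium rises, and GCaMP6f brightens above its resting level. Shared imaging settings become troublesome when groups start from very different resting levels. That happens when gonadectomized mice are compared with intact mice, because their kisspeptin neurons can be several times brighter and can saturate the camera on stimulation.

Here, every mouse was castrated at the same interval and contributed to both conditions. No difference in gonadal state separates the groups, and the peaks fit within the camera's range. Keep the settings and analyze the recordings normally.

Subtract background, take each cell's event-free fluorescence before the drug as F0, and calculate ΔF/F0 = (F − F0)/F0. Extract the peak over the same time window in every recording. Compare concentrations with a model that accounts for cells nested within slices and for slices paired within mice. A larger response at the higher concentration can be read as an ordinary effect of dose.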